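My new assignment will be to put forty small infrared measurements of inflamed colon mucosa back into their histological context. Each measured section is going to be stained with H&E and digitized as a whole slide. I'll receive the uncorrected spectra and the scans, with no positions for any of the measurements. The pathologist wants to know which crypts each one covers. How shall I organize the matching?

I'll label background in both images and maximize restricted mutual information. Left to plain mutual information (MI), my little mucosal maps would tend to land in wide stretches of empty slide. A class for glass isn't enough, since MI has no notion of what that class means.

The masks therefore come early. With the scan reduced to infrared resolution, anything close to the glass color becomes 0, as does anything below my integrated absorbance threshold. I must threshold before resonance Mie correction, after which empty pixels look strongly absorbing. The tissue goes through k-means++, initially with eight groups for spectra and ten for stain.

At every placement I'll count the share of pixels that are background on both sides, b, and on one side only, m. Then I'll add m·log(1−α) + b·log(1 + αm/b) to the MI of all pixels, using the same base and skipping the second addition when b is zero. Tissue over glass now costs something, while tissue classes can pair freely.

Having no known positions to check against, I'll fix α at 0.25 and search coarsely, halving the grid spacing around the leaders.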